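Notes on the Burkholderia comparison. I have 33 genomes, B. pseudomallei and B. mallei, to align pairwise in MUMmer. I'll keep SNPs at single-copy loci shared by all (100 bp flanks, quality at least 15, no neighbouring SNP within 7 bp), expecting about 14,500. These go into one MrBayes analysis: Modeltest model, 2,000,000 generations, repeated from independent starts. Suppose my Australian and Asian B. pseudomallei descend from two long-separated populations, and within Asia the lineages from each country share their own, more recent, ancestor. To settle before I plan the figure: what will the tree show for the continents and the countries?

Each SNP begins as a mutation in one lineage and either passes to its descendants or moves sideways by recombination. The second route is common in B. pseudomallei, so one concatenated tree could misrepresent descent. Transfer requires contact, however, and these soil bacteria mostly exchange DNA with local neighbours. That scrambles relationships within a population while spreading its characteristic alleles among its members. Erasing the stipulated groups would require extensive exchange between regions, consistently favouring another grouping. Scattered imports among roughly 14,500 genome-wide sites are unlikely to do that, although a very short country branch could be blurred.

At alignment and filtering, the shared, single-copy requirement leaves behind genomic islands, repeats and regions deleted in B. mallei. The quality and spacing filters remove many errors and some densely substituted imports. These losses reduce the signal, but have no evident reason to favour false geographic groups.

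The surviving sites enter MrBayes without the invariant positions, which inflates branch lengths unless corrected. Treating linked sites as independent also overstates support, even when separate runs converge. Both affect lengths and fine branching much more than the major divisions.

The tree should therefore show a strongly supported split between Australian and Asian B. pseudomallei, with Asian isolates forming clades by country. B. mallei should form one tight clade derived from within B. pseudomallei, so it should not serve as the outgroup. The figure can be planned around continents and countries, drawn unrooted unless independently rooted, with less weight placed on branching within countries.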